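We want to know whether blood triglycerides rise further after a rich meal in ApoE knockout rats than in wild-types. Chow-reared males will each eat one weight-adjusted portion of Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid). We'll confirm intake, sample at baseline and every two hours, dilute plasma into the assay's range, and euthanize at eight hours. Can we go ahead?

You're giving a large load to animals that remove it slowly, which, kept up, can produce a harmful buildup. That is probably why continued feeding of this diet can kill whole groups of ApoE knockouts within two weeks, suddenly and apparently from lung edema, while wild-types last months. The evidence across labs is mixed, so for a long study you would use chow or verify survival on a milder diet.

Your experiment, however, ends eight hours after a single meal. Lipid may well start accumulating, but that is exactly what you're measuring. Deaths that take days of feeding cannot remove animals from your comparison.

Run it as written, with the full-strength meal, and compare the rise above baseline between genotypes.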